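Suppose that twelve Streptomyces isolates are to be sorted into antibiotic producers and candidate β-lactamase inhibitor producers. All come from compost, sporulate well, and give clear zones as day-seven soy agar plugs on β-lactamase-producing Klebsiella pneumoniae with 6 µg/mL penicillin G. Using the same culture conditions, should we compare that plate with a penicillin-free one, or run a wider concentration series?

Relying on one customary test strength invites caution, because anything too feeble to cross its threshold looks inactive. In plug assays, weak inhibitors can go unseen at 6 µg/mL yet show at 60, probably because residual enzyme can dispose of a small amount of penicillin.

That error requires an isolate whose signal lies below the threshold, and this set contains none. All twelve give zones at the usual dose. The only question is whether those zones depend on penicillin, which is answered by leaving it out.

Use the simple pair. Pour matched plates with and without 10 µL of 60 mg/mL penicillin G per 100 mL of agar. A zone on both indicates an antibiotic, which may mask an accompanying inhibitor. A zone only with penicillin marks a candidate, whose methanol extract should then be tested for blocking nitrocefin hydrolysis.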